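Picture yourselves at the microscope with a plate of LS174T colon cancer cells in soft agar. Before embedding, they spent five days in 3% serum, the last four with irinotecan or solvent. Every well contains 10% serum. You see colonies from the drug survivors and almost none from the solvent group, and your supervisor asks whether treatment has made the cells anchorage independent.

Those counts begin in the flask, days before plating. Low serum there can nearly abolish a capable line's colony formation, and rich agar need not rescue it. So repeat your pair, adding untreated cells grown in 10% serum, and compare colonies per viable cell plated. Read the added wells first. If they grow while viable low-serum controls fail, your baseline was suppressed. Survivors that beat only that baseline may simply have kept or recovered an old ability. We don't know how widespread this is, so check both precultures in your own cells.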